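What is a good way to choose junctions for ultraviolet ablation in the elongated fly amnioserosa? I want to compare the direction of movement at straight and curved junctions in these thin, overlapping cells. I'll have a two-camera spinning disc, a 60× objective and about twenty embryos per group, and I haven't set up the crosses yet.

Best answer: You'll be classifying targets by their surface outline, while the injury extends below it. An outline needn't reveal what is underneath, so apparently identical shots can destroy different things and give different responses.

Amnioserosa nuclei often spread beyond their cell's apical border. Cuts that catch one are associated with outward movement, although this tissue usually moves inward. The mechanism is unknown. If one junction shape overlies nuclei more often, it could wrongly appear tensed.

Cross cadherin-GFP with histone-RFP, and find the extent of damage in a few pilot cuts. Immediately before each real cut, take a stack through the nuclei and pick a site that clears them all by that margin, including the neighbours' nuclei. Check them again afterwards, scoring hits without knowing which way the tissue went. Report hits separately, and compare the two shapes using only the remaining cuts.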